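Parasite larvae reared in a host can be over a hundred times less drug-sensitive than larvae of the same age reared in culture. This happens in motility assays of fourth-stage heartworm (*Dirofilaria immitis*) larvae. The moxidectin IC50 is about 0.3 µM for cultured larvae but tens of micromolar for mouse-reared ones. Levamisole paralyses half of cultured larvae at around 10 µM, yet leaves mouse-reared larvae fully motile at 100 µM. A dilution series centred on the cultured IC50 can therefore miss the curve entirely and waste scarce larvae. Be alert whenever you carry doses from cultured to host-reared parasites.

Good survival and movement in culture are no reassurance. Cultured larvae keep moving for weeks, yet they are stunted, often moult incompletely and barely expand their *Wolbachia* symbionts. Frailty from this poor development is a likely explanation for their sensitivity. Another possibility is that passage through a host and recovery select the hardiest larvae.

Before committing a batch, run a few age-matched cultured and host-reared larvae side by side for six days with vehicle, the cultured IC50, and 10, 100 and about 300 times that concentration, omitting doses that precipitate. Centre the full series where host-reared immotility crosses 50%, or report the IC50 as above the highest usable dose if it never does.

The first design to try extends two to three logs above the cultured IC50, as far as solubility allows, with most doses at the high end. For moxidectin, a tenfold series ending at 100 µM is workable but only just passes the IC50. Try 0.3, 3, 10, 30, 60 and 100 µM with a matched vehicle control, adding 200–300 µM only if it stays dissolved.

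The moxidectin gap holds against cultures from freshly started to four weeks old, although it is smaller, about thirtyfold, against fresh ones. Beyond these two drugs and this system, neither assume equal sensitivity nor borrow a multiplier. Run the same comparison for other compounds, isolates, hosts, species or endpoints.

Weak paralysis in a dish does not mean failure in an animal. Moxidectin given just after infection, when the larvae are younger, still removes most of them from mice. Retesting hits on host-reared larvae is worth considering, but do not assume that it predicts efficacy better or drop a compound on that result alone.

When you switch to host-reared larvae, test up to hundreds of times the cultured IC50, solubility permitting, and let their own response set the final range.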